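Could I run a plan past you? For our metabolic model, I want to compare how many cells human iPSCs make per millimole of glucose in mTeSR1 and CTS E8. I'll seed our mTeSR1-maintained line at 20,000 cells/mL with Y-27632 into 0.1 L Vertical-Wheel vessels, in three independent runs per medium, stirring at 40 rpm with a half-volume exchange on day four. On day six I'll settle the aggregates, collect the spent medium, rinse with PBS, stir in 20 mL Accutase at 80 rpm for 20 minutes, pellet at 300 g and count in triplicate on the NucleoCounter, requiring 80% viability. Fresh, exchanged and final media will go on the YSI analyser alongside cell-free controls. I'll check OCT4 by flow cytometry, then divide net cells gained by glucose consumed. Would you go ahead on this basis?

Cells gained per millimole of glucose can be distorted through either the glucose balance or the cell count. The glucose side looks well covered. Sampling fresh, exchanged and final media accounts for the different formulations and the feed, while cell-free controls reveal evaporation or drift. The inoculum is small, but ordinary expansion should lower glucose by a few millimolar, as a rough estimate, which the analyser can resolve. OCT4 staining should reveal substantial differentiation.

The count is more vulnerable because it includes only cells that survive harvesting. Twenty minutes of stirring in Accutase may rupture some cells and leave others in clumps, and centrifugation adds further losses. Ruptured cells disappear with the supernatant instead of registering as dead, so a sample can exceed 80% viability and give tight triplicates after losing much of the population. Those missing cells still consumed glucose. Equal losses would preserve the comparison, although they would bias the model's absolute yield. Equal losses cannot be assumed, however, because albumin-rich mTeSR1 and low-protein E8 can produce aggregates of different size, cohesion and fragility. A recovery difference could therefore pass for a metabolic difference.

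Culture history also differs between the arms. Cells entering E8 face a new medium at the same moment as single-cell seeding and suspension, whereas the mTeSR1 cells remain in their usual medium. Y-27632 reduces early death but does not provide adaptation. A lag or continuing cell loss could lower the six-day yield while final viability and OCT4 both look normal.

The runs should go ahead with two changes. First, take well-mixed samples of intact aggregates before settling, lyse them directly for a NucleoCounter nuclei count, and calculate yield from that count and the measured culture volume, keeping the Accutase harvest for viability and OCT4. Second, adapt the E8 arm for two or three passages beforehand. The size of either bias is uncertain, but unequal recovery is quite capable of creating or reversing a modest difference.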